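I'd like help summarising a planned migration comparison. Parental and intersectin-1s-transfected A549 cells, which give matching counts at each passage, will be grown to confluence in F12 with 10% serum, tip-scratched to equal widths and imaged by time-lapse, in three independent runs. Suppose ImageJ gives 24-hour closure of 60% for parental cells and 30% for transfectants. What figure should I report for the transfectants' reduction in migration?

Report a 50% reduction in migration, measured as scratch closure at 24 hours. The transfectants closed 30% of the gap against 60% for parental cells, so the relative reduction is (60 − 30)/60. The absolute difference is 30 percentage points, and giving both closure values will stop readers confusing the two figures.

In 10% serum, A549 cells divide roughly once a day, so it is reasonable to ask whether the transfectants close the gap more slowly because they grow more slowly. To account for half the closure, however, the growth defect would have to be large, and it would compound into an obvious shortfall in cell numbers over a passage. Your lines give matching counts, so division should contribute about equally to both and does not explain the difference. The scratches also start at equal widths, which makes the percentages directly comparable.

Calculate the reduction within each of the three runs, then give the mean and standard deviation, treating runs as the replicates. A suitable sentence would be: “Intersectin-1s-transfected A549 cells showed a 50% reduction in migration in a scratch assay (30% closure at 24 hours versus 60% for parental cells; three independent experiments), with matching cell counts during routine passage.”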